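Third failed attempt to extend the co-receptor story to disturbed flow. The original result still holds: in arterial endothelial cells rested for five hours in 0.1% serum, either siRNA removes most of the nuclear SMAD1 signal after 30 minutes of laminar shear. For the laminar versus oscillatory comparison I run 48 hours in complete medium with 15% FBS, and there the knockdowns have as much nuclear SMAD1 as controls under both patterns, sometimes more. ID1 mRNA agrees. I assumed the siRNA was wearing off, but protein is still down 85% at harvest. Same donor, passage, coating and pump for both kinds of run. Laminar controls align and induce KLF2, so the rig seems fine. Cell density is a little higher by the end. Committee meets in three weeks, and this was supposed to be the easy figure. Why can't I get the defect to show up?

Most likely, 15% FBS supplies enough BMP9 and BMP10 to bypass the co-receptor. Your original assay makes ligand scarce, which is when a co-receptor matters most. The extra SMAD1 may be real too. Endoglin can restrain SMAD1/5 signaling in flow-adapted HUVECs in rich medium, though your co-receptor and arterial cells need their own test. With 85% depletion and a working rig, I would stop repeating the same run.

1. Test serum this week. Repeat the 30-minute laminar assay in 0.1%, 2% and 15% FBS, the last unstarved, with static controls and both siRNAs. If the defect fades as serum rises, you have your explanation. Adding about 1 ng/mL BMP9 to 0.1% serum tests whether ligand alone is sufficient.

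2. Test adaptation next in 15% FBS, since bypass alone would not explain an increase. Sample at 0.5, 4, 24 and 48 hours. Feedback through SMAD6 and SMAD7 could also lower control signaling until the knockdowns match or exceed it.

3. Density is a less likely contributor, so just seed to match confluence at harvest.

In week two, keep the laminar versus oscillatory comparison in 15% FBS, because a defect confined to low serum would not establish a requirement in vessels. Add parallel slides in medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc, which should remove any excess signal driven by BMP9 and BMP10. Use one serum lot, and avoid feeding shortly before harvest because fresh serum induces ID1.

For the committee, your 48-hour runs are already a result. Plot each siRNA against its control within each flow pattern, with the serum titration alongside. For now, say that the co-receptor supports the acute response in low serum but appears dispensable, and possibly inhibitory, under sustained flow in complete medium.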